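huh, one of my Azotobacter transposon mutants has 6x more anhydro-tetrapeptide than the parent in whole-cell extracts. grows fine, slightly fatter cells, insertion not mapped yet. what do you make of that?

My first guess is an insertion in the recycling L,D-carboxypeptidase gene, ldcA or an equivalent, or just upstream in its operon. That enzyme removes the terminal D-alanine from recycled tetrapeptides, so losing it makes them pile up. Slightly fatter cells fit too, because tetrapeptide can get recycled into wall precursors that can't act as donors for ordinary crosslinking. Normal growth doesn't argue against it, since the E. coli mutant mainly gets into trouble in stationary phase.

The quickest clue is in the traces you already have. The appearance of UDP-MurNAc-tetrapeptide would point strongly to the carboxypeptidase. Less anhydro-tripeptide alone wouldn't, because these fragments inherit the wall's composition, and losing a periplasmic L,D-transpeptidase that makes tripeptide stems can cause the same shift, though redundant ones may mask it. If the UDP-tetrapeptide is absent, check digested sacculi for loss of tripeptides and 3-3 crosslinks. If anhydro-tripeptide is up a lot as well, think of the amidase AmpD. If the accumulating species still carries GlcNAc, consider NagZ or the permease AmpG, although permease mutants mostly lose their fragments to the medium. A general rise in anhydro species would suggest faster wall turnover, perhaps from a hit in a wall synthase or hydrolase regulator.

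I'd map it now by arbitrary PCR and Sanger sequencing, or just sequence the genome, which also catches second insertions. Azotobacter can carry many chromosome copies, so restreak on selection a couple of times and check by PCR that the wild-type allele is gone. Meanwhile, repeat the extraction on three cultures per strain at matched growth phase, normalized to protein or biomass, and confirm the peak by MS if you haven't. Sixfold is unlikely to be noise, but polymer storage and capsule can distort OD, and cells also round up as they age or encyst, so measure widths in exponential phase.

Once you have the gene, complement it, because a transposon can also silence downstream genes. Rescue by E. coli ldcA would be good evidence for the missing activity, whereas rescue by its own copy only confirms the gene. If the hit is an unfamiliar gene, don't dismiss it, as unrelated protein families can do this job, but check for a signal peptide before calling it cytoplasmic. Test whether mutant lysate still trims tetrapeptide, with the parent alongside.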